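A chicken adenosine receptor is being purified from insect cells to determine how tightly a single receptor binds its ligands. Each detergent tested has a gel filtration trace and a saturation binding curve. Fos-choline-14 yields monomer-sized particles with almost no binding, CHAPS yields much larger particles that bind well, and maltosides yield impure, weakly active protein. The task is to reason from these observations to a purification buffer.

Elution volume reports particle size, whereas binding reports intact pockets in particles of any size. Fos-choline-14 evidently separates receptors but fails to support their pockets. CHAPS spares the pockets, probably while leaving receptors in partly dissolved patches of lipid. Each supplies what the other lacks, which suggests combining them.

The proportions follow from their jobs. Used alone, CHAPS must exceed its critical micelle concentration, about 0.5%. Once Fos-choline-14 provides micelles, CHAPS can join those, and that requirement disappears. About 0.1% can protect binding. Adding four or five times as much CHAPS as Fos-choline-14 moves the system back toward CHAPS alone, and oligomers return. The working rule for every purification stage is therefore:

**Fos-choline-14 (% w/v) ≥ CHAPS (% w/v), with CHAPS near 0.1%.**

Reasoning cannot fix the exact amounts. Those below come from melatonin receptor MT1, and it is unsettled whether the ratio or the absolute CHAPS level matters more, so verify them on this protein.

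1. Prepare 50 mM HEPES, pH 7.4, with 500 mM NaCl, 1 µM of a suitable ligand and one part cholesteryl hemisuccinate per ten parts detergent by weight.
2. Solubilize membranes at 2 mg/mL protein in 0.25% Fos-choline-14, 0.1% CHAPS and 1 mM PMSF for five minutes at room temperature. Clear for 45 minutes at 100,000 × g.
3. Carry out affinity capture and gel filtration with both detergents at 0.1%.
4. Collect monomers and measure their dimensions by negative-stain electron microscopy, because neither binding nor uniformity excludes oligomers.
5. Assay saturation binding after dilution into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate, using gamma globulin and PEG precipitation followed by filtration.
6. If necessary, vary CHAPS alone and adopt the smallest amount that sustains monomer binding.

Finally, one milligram of a protein of M kDa contains 1,000,000/M pmol. With one site per receptor and Bmax in pmol/mg, the apparent active fraction is Bmax × M/1,000,000, which may be only around 0.1.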